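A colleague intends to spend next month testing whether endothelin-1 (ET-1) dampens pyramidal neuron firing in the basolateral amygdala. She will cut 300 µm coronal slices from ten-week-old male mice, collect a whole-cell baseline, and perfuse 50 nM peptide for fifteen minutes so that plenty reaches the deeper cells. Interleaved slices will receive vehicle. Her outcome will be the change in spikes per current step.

Spike counts like these come from a pipette sealed onto one neuron while the drug washes over the entire slice, blood vessels included. ET-1 is a powerful vasoconstrictor. In this preparation, just 1 nM eliminates evoked spikes, and weaker evidence indicates that nanomolar doses also narrow large vessels and make recordings unstable.

At fifty times that concentration, she should expect silence that is hard to interpret. It could be maximal neuronal inhibition, though vascular disturbance and injury remain possible. Her vehicle slices cannot decide the matter, since vehicle constricts nothing.

The most useful revision is to begin at 200 pM, where firing slows and threshold current rises but cells keep spiking. She should use 500 ms steps from 0 to 500 pA, spaced by 100 pA.

Before going higher, she should take a few fresh slices through 200 pM and then 1 nM, following spikes, resting potential, series and input resistance, and a neighboring vessel's width. A broader range requires still tissue, healthy cells, and spikes that return with extra current or washout. I recommend proceeding with 200 pM as the main dose.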